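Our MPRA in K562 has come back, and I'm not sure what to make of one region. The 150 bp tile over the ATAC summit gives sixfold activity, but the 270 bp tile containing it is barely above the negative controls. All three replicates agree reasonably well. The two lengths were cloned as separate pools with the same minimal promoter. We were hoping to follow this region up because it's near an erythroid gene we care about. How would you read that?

I'd read it as a promising enhancer whose activity depends on context, and I'd still follow it up. However, length and pool are confounded, so you can't yet say that the extra 120 bp represses it. Replicates drawn from the same plasmid pool would all reproduce the same cloning problem.

First, look for a technical explanation in the data you have. Compare positive controls and other nested tile pairs, each against its own pool's negatives. If long tiles are generally weak, that pool probably has less dynamic range. If only this one is, check its DNA counts, barcode number and sequence, since longer oligos carry more synthesis errors. Also check that the sixfold signal holds across barcodes, ideally ten or more, and is supported by any overlapping tiles.

If both measurements hold up, the extra sequence may contain a repressor site, or it may move the active core farther from the promoter, which can matter in these compact reporters. Less likely, the short tile creates an activating motif at its junction with the vector, which a quick motif scan should flag.

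To separate these, clone both tiles into the same luciferase vector, along with the core plus each flank alone and a 270 bp version with scrambled flanks. Sequence them and run three independent K562 transfections with empty and positive controls. If both original tiles work, the discrepancy came from the MPRA. If scrambling restores activity, that favors repression, and the single flanks locate it. If the scrambled version stays low, suspect spacing or the junction, and confirm with a second scramble. A core that works alone can still depend on its flanks in the full element, so in that case also try a native fragment spanning the whole ATAC peak. Should the core have a GATA motif, mutate that too.

Whether the region regulates your gene needs a test at the locus. Provided the gene is expressed in K562, target the summit with three or four CRISPRi guides, include nontargeting and promoter controls, and measure expression after five to seven days. I'd start that in parallel.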